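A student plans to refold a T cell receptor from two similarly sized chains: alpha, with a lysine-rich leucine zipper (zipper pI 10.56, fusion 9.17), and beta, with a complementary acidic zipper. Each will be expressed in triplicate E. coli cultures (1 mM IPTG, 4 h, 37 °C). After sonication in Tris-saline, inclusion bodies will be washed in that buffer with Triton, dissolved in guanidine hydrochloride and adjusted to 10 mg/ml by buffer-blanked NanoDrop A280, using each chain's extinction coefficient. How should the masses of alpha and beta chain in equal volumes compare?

The lysine-rich zipper makes alpha positively charged, so it is likely to bind the DNA released by sonication, and nothing here uses nuclease or high salt to remove it. Acidic beta should retain much less. This matters because nucleic acid absorbs roughly seven to ten times more per milligram than protein at 280 nm: just 10% by mass could nearly double the reading. Neither a buffer blank nor replication corrects this.

Equal volumes will therefore probably contain less alpha than beta, despite both reading 10 mg/ml. The student should check A260/A280 (about 0.6 for clean protein), add nuclease treatment and high-salt washes, and compare the chains by SDS-PAGE before mixing.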